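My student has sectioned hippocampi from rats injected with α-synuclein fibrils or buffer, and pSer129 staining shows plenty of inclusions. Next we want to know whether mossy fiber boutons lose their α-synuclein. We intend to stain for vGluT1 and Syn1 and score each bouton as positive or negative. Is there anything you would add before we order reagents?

Order a C-terminal antibody too, such as Syn9027 (residues 130–140). Inclusions mean the protein is aggregating, which may bury Syn1's site at 91–99 and make occupied boutons score negative. Run the antibodies on neighboring sections from every rat, outlining boutons by vGluT1 alone. Yes-or-no scoring can turn moderate dimming into apparent disappearance, so put intensity first. Average per rat and give 100 × (1 − fibril mean / buffer mean) for each antibody. Dimming with both argues for real loss, whereas boutons missed only by Syn1 should not be called empty.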